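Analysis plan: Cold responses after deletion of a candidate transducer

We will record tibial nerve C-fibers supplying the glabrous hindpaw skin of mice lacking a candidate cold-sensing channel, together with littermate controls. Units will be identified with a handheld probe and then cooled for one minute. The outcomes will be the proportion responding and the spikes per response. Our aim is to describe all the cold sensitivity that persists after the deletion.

A total based straight on probe-found units could exaggerate the loss. In TRPM8 knockout saphenous preparations, probing can overlook mechanosensitive fibers with roughly threefold the ordinary cold output. Our nerve and deletion differ, so we will test whether a similar omission occurs here.

Mutant filaments already under recording will be searched at 33–35°C with both the probe and ice carried just above the corium. Each responsive spot will be ringed, resolved to one unit, cooled to about 7°C over 60 seconds and tested mechanically. A response will require more than three spikes. We will tabulate count, peak rate, threshold and the proportion fired in seconds 16–60.

Strong, adapting units will receive counterbalanced ramps from 34°C and 30°C. Loss of the strong response from 30°C will mean repeating any prevalence sample taken there.

Only probe-found units will enter the responder percentage, with ice-positive filaments per filament tested reported separately. We will try a full dual survey, matching effort at 33–35°C across genotypes, only if ice reveals additional fibers.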